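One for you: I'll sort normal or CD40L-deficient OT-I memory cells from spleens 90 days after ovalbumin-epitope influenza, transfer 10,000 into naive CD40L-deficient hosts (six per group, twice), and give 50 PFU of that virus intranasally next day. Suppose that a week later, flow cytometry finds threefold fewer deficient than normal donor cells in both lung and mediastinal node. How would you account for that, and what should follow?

The virus replicates, so the groups could see different amounts of antigen. But only roughly a thousand donor cells will engraft, too few to affect early viral growth much. Later, weaker clearance by deficient cells would leave them more antigen, tending to shrink your gap.

Fewer cells in both node and lung points to poorer expansion or survival, rather than faulty homing. Since the hosts lack CD40L, the likeliest account is that normal memory cells supply their own, licensing dendritic cells through CD40 to support recall.

Next, I'd try rescue with agonist anti-CD40, and co-transfer congenically marked populations. Rescue by normal neighbours would support licensing, whereas a persistent gap would suggest a cell-intrinsic requirement, perhaps set during priming.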